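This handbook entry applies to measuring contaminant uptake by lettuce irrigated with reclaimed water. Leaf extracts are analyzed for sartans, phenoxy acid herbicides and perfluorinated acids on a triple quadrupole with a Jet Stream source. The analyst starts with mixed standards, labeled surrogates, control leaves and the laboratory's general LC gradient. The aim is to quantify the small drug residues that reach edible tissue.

1. Begin with 1 mM ammonium fluoride as the additive, and check both polarities. Most sartans can yield roughly ten times the [M+H]+ response obtainable with the customary 0.1% formic acid, so this choice matters far more than a presumed doubling would suggest.
2. Compare the additives using repeated 2 µL injections at 5–10 ng/mL. Higher levels risk saturation, and the expected gain is too thinly documented to accept unchecked.
3. Flush well between eluents and broaden the acquisition windows, because leftover additive blurs the comparison and pH alters retention.
4. Record mean fluoride area divided by mean formic acid area for every analyte, because the effect is class-specific. The herbicides and perfluorinated acids typically differ by only 20–40% in negative mode, so base the choice on the sartans.
5. Locate the concentration giving a signal-to-noise ratio of 10 on the weaker transition, since larger peaks must also improve detectability.
6. Calculate 100 × (spiked leaf extract area − unspiked extract area) / solvent standard area, aiming for 80–120%. Keep the surrogates, because solvent standards cannot reveal suppression by leaf components.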